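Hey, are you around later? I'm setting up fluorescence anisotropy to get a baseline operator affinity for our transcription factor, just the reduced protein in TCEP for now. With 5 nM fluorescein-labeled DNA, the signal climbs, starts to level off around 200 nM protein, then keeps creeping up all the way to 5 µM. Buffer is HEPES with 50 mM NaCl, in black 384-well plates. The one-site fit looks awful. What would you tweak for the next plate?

I'd raise the NaCl to 150 mM first. A shoulder followed by a slow climb usually means specific binding followed by nonspecific binding, which 50 mM salt encourages. On the next plate, compare 100, 150 and 250 mM, each with and without about 10 µg/mL poly(dI-dC), using a 16-point twofold dilution series. Competitor can weaken the apparent affinity, so take your baseline from salt alone if that works.

Sticking or aggregation is the next suspect. Add 0.01% Tween 20, use nonbinding plates, and spin the protein beforehand. Match the storage buffer across wells too, since glycerol carried in with the protein raises anisotropy.

A labeled scrambled duplex is the quickest check: if it shows the same creep, that phase isn't operator binding. Protein-only wells will reveal scatter, and total intensity will show whether the dye's brightness changes. Read at 30 and 60 minutes to confirm equilibrium.

If some creep remains, fit one site plus a linear nonspecific term, which may rescue today's data too. Should the Kd come out near your 5 nM probe concentration, use the quadratic binding equation and drop to 1 nM DNA if the signal allows.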